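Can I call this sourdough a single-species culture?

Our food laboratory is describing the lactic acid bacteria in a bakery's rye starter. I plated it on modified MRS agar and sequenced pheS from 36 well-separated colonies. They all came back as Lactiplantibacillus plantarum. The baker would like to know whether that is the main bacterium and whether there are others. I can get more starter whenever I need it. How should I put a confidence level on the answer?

For now, report one species detected among 36 colonies, with other species, even abundant ones, not excluded. The textbook 95% bound, 1 − 0.05^(1/36), gives 8%, but its population is well-separated colonies. Those need not represent the dough or even the plate.

In chicken caecal Campylobacter, for example, every pick can belong to a minority type although other types grow on the same agar. The mechanism is unproven and the evidence is limited, so no numerical correction carries over to sourdough. You can test your own system as follows, whereas picking more would simply repeat any bias.

1. Stir fresh starter, freeze some and plate some. Take your colonies, then wash off the entire growth, including pinpoint colonies and merged patches.
2. Isolate DNA from the wash and from the frozen starter, using bead beating. Begin with a tenfold dilution to ease PCR inhibition.
3. Amplify pheS in triplicate with a high-fidelity polymerase compatible with your primers, and sequence deeply. Run blanks and, ideally, a known mixture of sourdough species to check primer coverage.
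4. Determine exact variants, permitting different lengths. Filter out chimeras, stop-codon sequences and anything with ten or fewer reads across the run. Be wary of the remaining rarities, which may reflect errors or barcode cross-talk.
5. Make sure rarefaction curves level off, then reduce all samples to the same depth.
6. Calculate Bray–Curtis dissimilarity between starter and wash as 1 − Σ min(pᵢ, qᵢ). Zero means identical proportions. Rely on the starter for abundance and the wash for what your medium grows.
7. Test each unpicked species using (1 − p)^n. If one made up 25% of the population, 36 fair picks would miss it only about three times in 100,000.

A species plentiful in the wash but missing from your picks implicates picking. One found only in the starter suggests unsuitable culture conditions or DNA from dead cells. Give the baker approximate proportions, since PCR has its own biases, and remember that one pheS variant may cover several strains.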